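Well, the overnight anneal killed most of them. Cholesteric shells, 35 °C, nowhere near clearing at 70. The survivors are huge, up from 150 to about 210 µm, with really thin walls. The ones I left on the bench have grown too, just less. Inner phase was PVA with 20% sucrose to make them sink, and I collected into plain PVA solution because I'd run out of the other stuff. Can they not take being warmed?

They should take 35 °C perfectly well. What killed them was osmosis. With 20% sucrose inside and none outside, water crosses the liquid crystal wall and inflates the shells until they burst. Warming speeds that up, which is why the bench ones grew less. Going from 150 to 210 µm nearly triples the volume and roughly halves the wall thickness.

For the next batch, balance the inner phase against both the outer flow and the collection bath. There are three reasonable ways:

- The simplest is the same PVA with 20% sucrose everywhere. The shells will probably no longer sink, since the core loses its density advantage and the wall is usually lighter than the solution.
- If sinking matters, keep the sucrose inside and use about 6.5 wt% glycerol in the PVA outside. That roughly matches the osmotic pressure in a much lighter bath, and it's what I'd choose here.
- If sinking was only a convenience, use plain PVA on both sides and observe them in a flat capillary.

Before committing a whole batch to glycerol, put a few shells into 5, 6.5 and 8% and measure them after a few hours at 35 °C, then again next morning. Growth means you need more glycerol, and shrinkage means less. Seal the vials, because evaporation concentrates the bath and upsets the balance.

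Move the bench shells into a matched bath now, as they're still swelling. Ordinary table sugar is fine if sucrose is what you ran out of. Their cores are already diluted, so start at about 10% sucrose and step up towards 20% to bring them back near their original size, using a wide-bore pipette. The annealed survivors may shrink back too, but I'd use fresh shells for measurements.

If shells hold their diameter and still break overnight, make the walls a little thicker and anneal them in a sparse single layer so they aren't pressing on each other.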